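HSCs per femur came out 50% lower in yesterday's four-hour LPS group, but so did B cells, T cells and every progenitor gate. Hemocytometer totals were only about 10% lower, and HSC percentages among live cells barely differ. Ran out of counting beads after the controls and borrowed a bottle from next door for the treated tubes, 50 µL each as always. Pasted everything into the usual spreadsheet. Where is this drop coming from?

The borrowed beads are almost certainly the source, most likely because they are more concentrated and the spreadsheet still uses your old bottle's value. The calculation is cell events divided by bead events, multiplied by beads added, so extra beads that aren't accounted for shrink every population equally. Your hemocytometer totals and steady HSC percentages suggest a real drop of only about 10%.

Check the product and lot concentration on both bottles, watching for beads per µL versus beads per 50 µL. I'd expect the borrowed one to be about 1.8 times as concentrated. If so, multiply each treated count by the borrowed concentration divided by the spreadsheet's value. Nothing needs rerunning.

If the labels match, check that the bead gate captures singlet beads without debris in both groups. Poor mixing or a bead-depleted end of your old bottle could also have inflated the controls. In that case, calculate both groups from hemocytometer total per femur multiplied by frequency among live cells, which is a useful cross-check anyway.

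Next time, use one well-vortexed lot throughout, alternate control and treated tubes, and make bead concentration a required spreadsheet entry. Since bottle and treatment coincided here, rely on the hemocytometer-based figures when judging any small remaining difference.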